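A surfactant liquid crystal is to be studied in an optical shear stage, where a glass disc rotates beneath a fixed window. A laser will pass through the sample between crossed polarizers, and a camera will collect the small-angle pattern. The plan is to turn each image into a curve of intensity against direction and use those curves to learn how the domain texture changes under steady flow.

The beam crosses both sample and apparatus, so approximately

I(q, φ, α) = S(q, φ) + B(q, φ, α),

where q is the scattering-vector magnitude, φ is azimuth from the flow, α is disc position, S is sample scattering and B is the apparatus contribution.

In parallel-plate rheometers, B can contain streaks near 90° and 270° that pass crossed polarizers, vary with rotation and resemble flow-aligned domains. Expect the same risk with this disc, and check for it.

Subtracting one empty image taken at α₀ leaves

S + B(α) − B(α₀).

Any streak absent at α₀ thus gets credited to the liquid crystal. It follows that B must be recorded over all 360° of α, with matching beam position, polarizers, exposure and gain.

Where B has streaks, first attempt to reduce it by cleaning or selecting a clear α, then remeasure the empty revolution and one sample. One treatment for any remainder is to omit the azimuths streaked in the blanks and average I over q elsewhere, fixing both selections across images. This removes S at those azimuths too. State the omitted angles, and judge the texture only from those retained.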